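Why would a weaker tool do better? I read that nicking DNA on both sides of a yeast gene array adds repeats, yet two strong nicks can add fewer than a strong and a moderate one. Possibly simultaneous breaks prevent useful repair.

Gourd seeds behave comparably. Soaked in bacteria carrying a gene-silencing vector, they give more silenced seedlings with a dilute suspension than a dense one, perhaps because overload stresses them. Each process has a peak that one can pass.

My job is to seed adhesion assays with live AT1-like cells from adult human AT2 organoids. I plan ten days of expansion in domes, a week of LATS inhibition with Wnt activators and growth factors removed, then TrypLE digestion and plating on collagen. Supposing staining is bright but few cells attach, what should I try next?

My instinct would be more inhibitor, but I am already using two forceful signals together, and beyond the peak extra effort costs product. Withdrawal is my second strong nick, or my crowded suspension, though I can't assume a shared mechanism. These organoids can turn compact and vacuolated, for reasons unknown, and come apart only with damage. I could mistake injury for poor adhesion.

Here I needn't titrate the second signal, since AGER is known to appear without any withdrawal. I'll add 10 µM TRULI to complete expansion medium for seven days. Digestion may still last thirty minutes, so I'll inspect every four and quench once most cells are single. Expecting a mixture with largely transitional AT1-like cells, I'll identify them by AGER and use spare domes to see whether live recovery actually improves.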